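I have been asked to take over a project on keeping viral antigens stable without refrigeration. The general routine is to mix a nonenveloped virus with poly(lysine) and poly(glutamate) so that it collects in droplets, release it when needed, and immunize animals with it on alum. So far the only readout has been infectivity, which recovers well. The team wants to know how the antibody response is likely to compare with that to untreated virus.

My working expectation is less IgG from the recovered virus, even with no heating. It would be easy to reason that infectious virus must be equally immunogenic, but those properties can come apart. Inactivated virus can raise antibodies, and an infectious particle could have its main epitopes covered.

Releasing the virus also leaves the polypeptides in the tube. Whatever reputation polycations have as adjuvants, I should treat these as likely obstacles that may coat capsids or compete for alum. Neither mechanism is established, and the release solution could contribute.

Before anyone tunes storage conditions, I want an unheated immunization pilot. I will give free virus in buffer, in release solution, and in release solution with polypeptides, alongside recovered virus and a polymer-only control. Antigen and alum doses will match. I will call the response preserved only if the lower confidence limit for the recovered-to-free geometric mean titer ratio exceeds a preset margin.

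Support for my prediction is narrow, so the pilot must supply the size. I would not extend it to other adjuvants or intact droplet depots.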